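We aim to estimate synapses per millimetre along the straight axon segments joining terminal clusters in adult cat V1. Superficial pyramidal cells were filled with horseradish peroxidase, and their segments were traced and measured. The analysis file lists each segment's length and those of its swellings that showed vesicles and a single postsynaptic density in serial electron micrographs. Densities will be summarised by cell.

Each listed swelling will count as one synapse. For each cell, we will divide the summed count by the summed segment length in millimetres.

A factor of about 0.55 is needed when swellings on these segments are identified by light microscopy alone, since nearly half are then mitochondrial bulges lacking vesicles. Our file includes only swellings with a confirmed synapse, so those bulges have already been excluded. Applying the factor would remove them a second time and understate density by almost half. The counts will therefore enter the analysis unchanged.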